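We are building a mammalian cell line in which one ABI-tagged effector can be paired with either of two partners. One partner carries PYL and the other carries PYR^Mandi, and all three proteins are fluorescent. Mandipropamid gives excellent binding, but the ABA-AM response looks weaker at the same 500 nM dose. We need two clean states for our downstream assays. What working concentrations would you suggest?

Most people would raise ABA-AM to several micromolar to even out the responses. That costs selectivity, because 5 µM ABA-AM also weakly drives ABI onto PYR^Mandi, despite its reputation for ignoring ABA and despite competition from PYL. Mandipropamid has no detectable reverse effect on PYL. Unequal intended binding is normal, so accept it.

Instead, test each compound against both receptors at 5 µM, then dilute ABA-AM stepwise. Try 200 nM, where unwanted binding should be below 10%.

Measure cytosolic versions by raster spectral image correlation spectroscopy, in cells with all three intensities within threefold. For each pair, divide the cross-correlation amplitude by each autocorrelation amplitude and keep the larger ratio. Score zero if noise prevents a meaningful diffusion fit. Rescale so that same-day unlinked fluorophores read zero and tandem fusions read one.

Finally, anchor the receptors to different structures and compare ABI colocalization before and after dosing. Start with 200 nM of either ligand, but verify it in your line, since support comes only from COS-7 cells.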